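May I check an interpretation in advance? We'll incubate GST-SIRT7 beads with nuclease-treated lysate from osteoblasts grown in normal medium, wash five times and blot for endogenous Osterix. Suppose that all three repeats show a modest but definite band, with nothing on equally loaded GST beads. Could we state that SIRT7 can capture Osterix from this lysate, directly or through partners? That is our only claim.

Reviewers will first think of adhesion to the tag or resin, which your blank GST lanes would exclude.

You are also using an enzyme to retrieve something that cellular enzymes may have acted on already, and products tend to be held less firmly than substrates. Untreated osteoblasts give weak Osterix capture, probably because much of it has lost its acyl groups by harvest.

That may well be happening in your cells, but it can only subtract signal. It would undermine a negative result or an estimate of binding strength, whereas you would be reporting that a band is present. Any loss along the way leaves that observation standing.

So yes, make the claim as worded, using the cultures as planned, and show the input, GST and GST-SIRT7 lanes together.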